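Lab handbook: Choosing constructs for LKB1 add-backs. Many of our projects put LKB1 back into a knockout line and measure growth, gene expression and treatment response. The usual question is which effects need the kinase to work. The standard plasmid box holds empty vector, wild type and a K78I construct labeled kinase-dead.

Use D194A as your inactive control, and treat K78I as partly active.

1. Express both alongside vector and wild type, matching protein levels so that abundance cannot explain differences.
2. Measure phospho-SIK with an assay sensitive below 10% of normal, because K78I reportedly retains about that much activity.
3. Score phenotypes separately, because K78I can restore transcription and anti-PD-1 sensitivity while appearing null for tumor growth.
4. Claim kinase independence only when D194A also rescues, since rescue by K78I alone suggests that a little activity is enough.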